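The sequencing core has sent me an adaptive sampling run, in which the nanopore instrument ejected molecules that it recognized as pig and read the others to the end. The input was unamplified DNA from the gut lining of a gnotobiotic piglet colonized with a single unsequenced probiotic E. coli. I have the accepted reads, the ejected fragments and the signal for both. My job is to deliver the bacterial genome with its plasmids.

The standard move is to assemble the accepted reads, but acceptance only means that the instrument didn't recognize pig. Unmatched pig repeats get through too, inflating apparent depth, knotting the graph and posing as plasmids.

These molecules are still native, so I can demand Dam methylation, which E. coli has and pigs lack. It is also more dependable than Dcm methylation when there is no reference.

First I'll call 6-methyladenine from the signal into a BAM that retains MM and ML tags. Realigning to the fullest pig genome, mitochondria included, will remove more host reads and give me negative controls. Then I'll find Dam sites within each read, treating probabilities above 0.8 as marked, below 0.2 as unmarked, and the rest as uncalled. To enter the assembly, a read needs three or more calls, at least half marked. Depth estimates and subsampling come afterward.

These settings aren't validated, so I'll verify that pig reads almost always fail and compare my graph with an unfiltered assembly. Before calling any plasmid absent, I'll check the discarded reads and request PCR.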